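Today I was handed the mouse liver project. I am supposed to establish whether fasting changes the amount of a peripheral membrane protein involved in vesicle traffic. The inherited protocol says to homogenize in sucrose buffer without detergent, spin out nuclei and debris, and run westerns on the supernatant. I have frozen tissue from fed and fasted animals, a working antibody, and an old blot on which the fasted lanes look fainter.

I need to know what goes down with the nuclei. Plasma membrane and large organelles can sediment there, carrying my protein along. If fasting increases that share, the old blot would look faint even with no loss, and more mice would only reproduce the error.

My first job is therefore to solubilize matched pieces of liver in hot SDS buffer and blot them without clearing.

I will homogenize other pieces identically, set aside input, and spin straight away, noting the g-force. Each pellet gets resuspended to the volume of its own supernatant before I boil both in sample buffer. I must load equal volumes, since equal micrograms would misrepresent the split. From the bands I will compute p = P/(P + S) and check that pellet plus supernatant recovers the input.

If the total drops, I can claim lower abundance. If only p climbs, I have redistribution, which needs imaging before I call it membrane recruitment. I have no evidence yet that this happens in these livers. Should p prove negligible or equal between groups, I can keep the inherited protocol.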